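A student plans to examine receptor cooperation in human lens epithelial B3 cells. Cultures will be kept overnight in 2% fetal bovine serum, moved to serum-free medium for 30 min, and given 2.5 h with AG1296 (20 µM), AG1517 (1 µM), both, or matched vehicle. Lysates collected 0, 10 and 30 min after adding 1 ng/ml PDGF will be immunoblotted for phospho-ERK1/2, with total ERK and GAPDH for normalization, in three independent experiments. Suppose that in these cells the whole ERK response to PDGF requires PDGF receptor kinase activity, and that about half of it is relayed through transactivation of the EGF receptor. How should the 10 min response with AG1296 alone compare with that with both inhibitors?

AG1296 inhibits the PDGF receptor kinase, whereas AG1517 inhibits the EGF receptor kinase. Because transactivation lies downstream of the PDGF receptor, AG1296 shuts off both the direct route to ERK and the relayed one. Toxicity could also lower phospho-ERK, but these are ordinary working concentrations, and about three hours without serum is unlikely to injure the cells appreciably.

The 10 min response should therefore be essentially the same with AG1296 alone as with both inhibitors, with normalized phospho-ERK staying near its time-zero level. Provided AG1296 blocks its target fully, AG1517 has no remaining PDGF response to remove. Only AG1517 alone should give an intermediate response, about half that with vehicle.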